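Can a good fit give a wrong number? I've been reading about neutron scattering from oil-water mixtures, where the interface is modelled as one blurred step. Sugar surfactants probably add a layer that the model lacks, so the fitted area can come out too large while the curve looks fine. Whatever is omitted gets charged to something adjustable.

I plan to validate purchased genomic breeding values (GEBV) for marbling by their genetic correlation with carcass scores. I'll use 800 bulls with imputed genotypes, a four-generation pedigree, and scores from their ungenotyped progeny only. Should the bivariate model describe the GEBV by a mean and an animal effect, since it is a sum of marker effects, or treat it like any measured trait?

The first option also declares a component absent, so anything it contributes must land elsewhere. My missing layer is variation from imputation and parentage errors, and my swollen area is the GEBV's genetic variance. That sits in the correlation's denominator, so in theory I'd understate accuracy, by about 30% at a GEBV heritability of 0.5.

I'll take the second option, because with such data the estimated heritability can be as low as 0.4. I'll fit the GEBV alone first, then estimate both residual variances jointly, starting the GEBV's at 5% or more of its variance. No animal has both observations, so I'll omit the residual covariance.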